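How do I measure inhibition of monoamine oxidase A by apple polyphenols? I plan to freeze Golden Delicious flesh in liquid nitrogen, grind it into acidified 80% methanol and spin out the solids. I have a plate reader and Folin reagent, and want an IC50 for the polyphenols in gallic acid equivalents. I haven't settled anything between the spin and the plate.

Notice that your dose would describe one class of molecule, while your response would come from everything in the well. When several things drive a reading, the one you name inherits the work of the others. Microbiologists meet this when they treat all the glucose lost from a Burkholderia culture as consumed, although much has merely become gluconate outside the cells.

Your spin is likely to leave plenty of thaumatin-like protein in solution, and that protein fraction inhibits monoamine oxidase A. A solvent blank won't reproduce it, so you'd be counting its effect as polyphenol activity.

The evidence is from one cultivar, so check yours: load extract from 20–35 mg of flesh on reducing 15% SDS-PAGE and look for a Coomassie band around 33 kDa. To separate it, run 1 mL through a 120 mL Superdex 75 column in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl. Expect protein near 0.6 column volumes and polyphenols near 0.9 and 1.3. Release the last pool with 1 mL of 1 M NaOH and neutralise promptly. Confirm that the polyphenol pools lack the band, repeat the Folin assay, and determine their IC50 values.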